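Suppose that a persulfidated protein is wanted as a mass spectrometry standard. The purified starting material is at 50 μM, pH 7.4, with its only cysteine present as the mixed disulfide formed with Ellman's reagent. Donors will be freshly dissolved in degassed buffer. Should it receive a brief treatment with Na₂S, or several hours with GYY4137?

Aged stocks are the familiar concern, but these solutions are fresh.

A short treatment can also fail when the reactants must first change oxidation state. This probably explains why a sulfide pulse can raise almost no sites in HEK293 cells. Cellular results vary among laboratories, and call for a pilot with a polysulfide control.

That obstacle, however, requires a reduced thiol, and this protein has none. Its cysteine is already oxidized and bears a good leaving group. Sulfide attacks such a disulfide directly, forming the persulfide and releasing yellow thionitrobenzoate, so slow delivery offers no advantage.

Choose Na₂S. Add a slight excess, follow the absorbance at 412 nm until it levels off, then desalt and use the standard promptly.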